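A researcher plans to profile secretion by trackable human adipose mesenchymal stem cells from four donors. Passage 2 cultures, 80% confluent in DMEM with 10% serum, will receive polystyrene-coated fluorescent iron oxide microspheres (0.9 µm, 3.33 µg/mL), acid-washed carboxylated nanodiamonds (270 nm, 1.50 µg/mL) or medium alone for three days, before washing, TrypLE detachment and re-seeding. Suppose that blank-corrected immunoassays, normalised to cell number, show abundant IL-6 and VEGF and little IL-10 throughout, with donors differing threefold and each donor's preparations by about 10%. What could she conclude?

If she declared the labels harmless to secretion and proved wrong, where would the error have entered? Particle uptake could stress or activate the cells, but the medium-only arm would reveal that, since it shares the donor, detachment and re-seeding. A substantial response should shift IL-6 or VEGF well beyond 10%, which is ordinary immunoassay variation. Re-seeding would have to drive every arm to maximal secretion to conceal it, and that is unlikely after routine passaging.

The step that comparison cannot see is uptake itself, because barely labelled cells would also match the controls. Adipose stem cells readily internalise particles of these sizes over three days, so widespread failure is unlikely, and looking at the re-seeded cells with her intended tracking method would confirm loading.

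She can reasonably conclude that neither label, at these doses, appreciably changes IL-6 or VEGF secretion over the period sampled, and that donor identity matters far more than labelling. IL-10 shows no evident induction, although its low level makes a decrease hard to detect. For these factors, labelled cells are fair representatives of unlabelled cells from the same donor.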